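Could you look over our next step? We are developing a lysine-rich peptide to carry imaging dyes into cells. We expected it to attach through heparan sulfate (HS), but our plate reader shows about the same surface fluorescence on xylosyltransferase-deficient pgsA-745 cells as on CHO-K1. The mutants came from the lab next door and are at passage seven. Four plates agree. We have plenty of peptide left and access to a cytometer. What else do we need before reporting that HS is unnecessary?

First establish that your mutant cells still lack HS. Producers can dominate within weeks even at low passage, and all four plates would share that failure.

1. Split one harvest of each line between peptide binding and anti-HS staining with 10E4, after an hour's recovery from trypsin. Include viability and secondary-only controls. Everything depends on the cytometer showing a positive parent and a uniformly negative mutant.

2. If the mutant contains positive cells, seed 0.5–1 cell per well and stain about twenty microscopically confirmed single colonies. Freeze one negative and one positive clone, and restain whenever you use them.

3. Bind peptide on ice, correct each clone's median for its unstained signal, and take positive minus negative as the glycosaminoglycan-dependent component.

4. Add heparin with the peptide at 0.03–3 µg per 100,000 cells, running hyaluronan in parallel. Inhibition by heparin alone supports recognition of sulfated glycosaminoglycans, but weak binders may show none.

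Your cationic peptide will probably retain some binding to negative cells, which you can call HS-independent. Treat the existing plates as inconclusive.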